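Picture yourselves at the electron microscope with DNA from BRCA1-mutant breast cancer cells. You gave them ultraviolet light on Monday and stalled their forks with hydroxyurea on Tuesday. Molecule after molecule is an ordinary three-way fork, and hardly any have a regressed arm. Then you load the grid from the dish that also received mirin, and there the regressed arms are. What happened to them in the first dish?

Run matched fiber assays for degradation, and score reversal in BRCA1-proficient partners, with and without Monday's irradiation, leaving mirin out. Why bother? Mirin also reduces visible gaps behind forks, and it might make forks reverse that would otherwise have reprimed. That remains a hypothesis, but it means your rescue fits either history. If the mutant's tracts shorten and mirin prevents it, you can argue for degradation. If they stay long, gaps accumulate, and irradiation lowers reversal even where forks are protected, those missing arms probably seldom formed.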